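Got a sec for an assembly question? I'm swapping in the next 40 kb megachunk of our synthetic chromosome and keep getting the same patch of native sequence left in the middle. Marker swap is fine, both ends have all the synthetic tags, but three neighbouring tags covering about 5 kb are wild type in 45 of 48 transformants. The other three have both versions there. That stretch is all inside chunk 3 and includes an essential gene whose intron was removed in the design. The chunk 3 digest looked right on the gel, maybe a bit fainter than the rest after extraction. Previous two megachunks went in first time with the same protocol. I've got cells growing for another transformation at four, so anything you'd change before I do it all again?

I wouldn't repeat it unchanged, because the synthetic version of that essential gene probably doesn't support growth. None of your 48 lost the native copy, and the three that took the synthetic version kept both. A shortage of chunk 3 wouldn't readily explain such a consistent patch. Intron removal is the top suspect, since it can reduce expression, followed by a mutation in the chunk or a nearby loxPsym site or recoded tag disrupting the gene.

1. Before four, check the design and chunk sequence for an exact exon join, an intact reading frame, a snoRNA lost with the intron, and loxPsym sites near the promoter.
2. If you have the parts, use today's cells to repeat the transformation with the native gene on a CEN plasmid. Fully synthetic clones that can't lose the plasmid would confirm the problem, though you'll need chromosome-specific primers. Otherwise, skip today's run.
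3. Rebuild chunk 3 with the intron restored. Put that 5 kb into one of your 45, using Cas9 against a wild-type tag and about 500 bp of homology on each side.
4. If that fails, revert the loxPsym site and tags individually to find the culprit.

Freeze a few healthy clones from the 45, since you can carry on with the next megachunk and fix the patch later. Avoid building on the mixed three, which probably carry a duplication or extra chromosome.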